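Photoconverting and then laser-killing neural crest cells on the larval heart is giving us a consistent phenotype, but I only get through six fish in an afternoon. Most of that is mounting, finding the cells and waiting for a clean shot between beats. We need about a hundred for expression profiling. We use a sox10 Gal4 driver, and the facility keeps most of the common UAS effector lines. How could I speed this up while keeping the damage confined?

I'd cross to UAS:nitroreductase-mCherry and pilot injecting metronidazole into the caudal vein. A bath would also kill sox10 cells in glia and jaw cartilage, confounding your profiles, but injection can favour the heart, probably because the drug arrives there before dispersing.

Selectivity needs checking with your driver. At 3 to 5 dpf, compare doses and single versus daily injections against vehicle, counting cells in the heart, jaw, brain, spinal cord and gut. Scale up the lowest exposure that depletes the heart, provided it spares the rest and reproduces your laser phenotype.

Otherwise keep the laser, but stop the heart briefly and mount in batches. Try 10 to 20 mM BDM (butanedione monoxime) with your usual tricaine, and line up six to eight larvae in moulded agarose slots. Save their positions before adding BDM, aim for under 15 minutes of arrest, then wash out. Check first that beating recovers and your phenotype holds.

Presort for bright labelling and have a colleague mount the next dish while you shoot. If photoconversion only marks cells you can already recognise, skip it.

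If that is still too slow, ask for UAS:KillerRed. Green light restricted to the heart with the field diaphragm removes the need to aim at cells or time beats. Killing varies and can take tens of minutes, so pilot it on ten fish and confirm death with TUNEL, because bleaching mimics cell loss.

Collect the hundred over several sessions, perhaps as four or five pools of 20 to 25 dissected hearts frozen at a fixed time after ablation. For injections, include vehicle-injected carriers and drug-injected noncarriers. For the laser, give sibling controls the same BDM and mounting, with shots at nearby unlabelled cells, so you can separate the wound response from neural crest loss.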